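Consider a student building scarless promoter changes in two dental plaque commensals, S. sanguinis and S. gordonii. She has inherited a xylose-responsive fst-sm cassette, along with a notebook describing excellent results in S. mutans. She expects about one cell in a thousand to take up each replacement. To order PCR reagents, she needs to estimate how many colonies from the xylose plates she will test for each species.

The estimate must wait for two things, the exact repressor allele and its performance at each target site. Discounting the notebook's results modestly for a related species can overstate selection by three to four logs.

With XylR(A7T), expect roughly thousandfold selection in both commensals. With XylR(A7S), expect only tens-fold in S. sanguinis and practically none in S. gordonii. S. mutans does not distinguish the two. The cause is unknown, and each commensal estimate comes from a single strain.

She should sequence the repressor, promoter, ribosome binding site, and toxin gene, then insert A7T and any other candidate at each site. For several clones, she should measure R, the viable count without xylose divided by the count on 1% xylose. A suitable clone grows normally uninduced and has R of 1,000 or more.

The edited fraction is then approximately p = f/(f + 1/R), where f is the replacement frequency. A 95% chance of a hit requires ln(0.05)/ln(1 − p) colonies. At her frequency, that means five when R is 1,000 and about 3,000 when R is one, which calls for another variant.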